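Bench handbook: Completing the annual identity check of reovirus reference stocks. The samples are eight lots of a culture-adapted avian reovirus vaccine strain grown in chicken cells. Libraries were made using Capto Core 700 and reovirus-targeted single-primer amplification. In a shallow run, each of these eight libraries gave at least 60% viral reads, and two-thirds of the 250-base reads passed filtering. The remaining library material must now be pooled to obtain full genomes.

1. Check whether host reads will limit the run. They do when field isolates receive only resin and amplification, which typically leaves 1–5% viral reads and calls for rRNA depletion before reverse transcription. Here, every library is from an adapted strain and has itself measured at least 60% viral. Use the libraries as they are.
2. Calculate the requirement from the measured values. For 200× mean depth, 200 × 23,500 / (250 × 2/3 × 0.60) gives 47,000 raw reads per lot.
3. Pool equally and sequence as usual. Eight lots need 376,000 reads, so booking about 500,000 leaves some room for uneven representation.
4. Filter out chicken reads and assemble each lot de novo, so that the result does not depend on the expected sequence.
5. Confirm ten segments with a combined length near 23.5 kb and roughly 30× or more on each, because the mean alone does not establish completeness.
6. Compare each assembly with the reference record and report any differences. Investigate extra, divergent contigs with good coverage, as they may indicate a second strain.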